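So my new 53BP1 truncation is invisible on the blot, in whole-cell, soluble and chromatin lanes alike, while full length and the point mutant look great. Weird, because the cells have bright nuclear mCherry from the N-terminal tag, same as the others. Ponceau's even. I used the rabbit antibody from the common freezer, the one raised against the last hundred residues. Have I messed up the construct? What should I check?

Your construct is probably fine. The antibody recognizes the last hundred residues of 53BP1, so if your truncation removes the C terminus, it has nothing to bind. That fits the good full-length and point mutant signals, even loading and bright nuclear mCherry.

Check your construct's boundaries against the immunogen, then reprobe with an anti-mCherry antibody, or an anti-RFP known to recognize it. An antibody against a retained part of 53BP1 also works. Use another host species or a fresh blot so leftover rabbit signal doesn't confuse things. A band at the truncation's size plus about 27 kDa settles it, bearing in mind that 53BP1 tends to run larger than predicted. Boiling can cleave mCherry at its chromophore, so small extra bands needn't mean degradation.

If your truncation should retain the C terminus, sequence the whole plasmid, because a frameshift or premature stop could leave fluorescence intact while removing the epitope. An unexpectedly short mCherry band would point the same way, and you would need another clone. If the fragment is small, also check that it hasn't run off the gel or through the membrane under your full-length conditions. A gradient gel and shorter transfer would fix that.

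Use anti-mCherry to compare expression across the whole series, since every construct shares that epitope.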